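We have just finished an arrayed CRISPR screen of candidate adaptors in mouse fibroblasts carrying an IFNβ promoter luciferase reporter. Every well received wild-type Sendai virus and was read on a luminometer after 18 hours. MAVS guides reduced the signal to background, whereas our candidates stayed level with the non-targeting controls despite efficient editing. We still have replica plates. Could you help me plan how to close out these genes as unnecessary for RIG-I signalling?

Rescreen the replica plates with other stimuli before discarding any gene. Put wild-type Sendai beside an established strain lacking the C or V interferon antagonist, at equal dose and time. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Divide each signal by the non-targeting value for that same stimulus.

Your MAVS wells show that the screen detects the loss of a core component. A partial contributor can still leave the interferon response to wild-type Sendai intact, and reading the promoter by luminescence does not remove that risk. This masking is known from just one adaptor, so only retesting will tell you whether it affects your candidates.

Save medium before lysis for IL-6, IFNα and IFNβ, because NF-κB can fail while interferon holds up. Confirm low IL-6 with IκBα transcripts. Assess IRF3 dimers, and follow IRF7 through early and late non-α4 IFNα transcripts.

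Rescue each hit with guide-resistant cDNA under the condition that revealed it. Call a gene dispensable in this line only if all stimuli and branches look normal, allowing for redundancy.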